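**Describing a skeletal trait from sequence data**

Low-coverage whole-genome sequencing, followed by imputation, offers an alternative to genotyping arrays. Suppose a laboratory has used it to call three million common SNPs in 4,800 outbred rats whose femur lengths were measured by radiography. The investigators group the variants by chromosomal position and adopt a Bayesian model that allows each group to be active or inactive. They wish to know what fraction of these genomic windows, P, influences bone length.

A genome has the same causal loci whether it is read at thousands of positions or millions. P can therefore be estimated from a small, even selection of variants and carried into the sequence analysis as a constant.

Letting the complete data choose P is unreliable with hundreds of SNPs per rat. Under a shared effect variance, almost all windows may become active, probably by fitting residual noise, and matching chains offer no protection. With a variance for each window, shrinking that variance substitutes for inactivity, leaving P near its initial value.

Begin by cutting the genome into W windows of roughly 1 Mb and selecting about 50,000 SNPs at even intervals. In an active window holding m SNPs, let each enter with probability min(1, k/m), taking k = 10. Give all effects one variance, with prior mean Va/(H × P₀ × W × k), for additive genetic variance Va, mean heterozygosity H and initial fraction P₀. Launch chains far apart, say at 0.04 and 0.4. With w windows active, update P each iteration from Beta(1 + w, 1 + W − w).

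Next, examine this pilot. Values near one or dependent on the start are suspect, and small samples can inflate P even after thinning. Support comes from limited simulation of each stage separately and does not cover real traits, rare variants or major genes. Samplers may also differ. Generate phenotypes with known P from the rats' genotypes and check recovery. If it is poor, use fewer markers or present a range of assumed fractions.

Finally, fix P at the pilot's posterior mean and analyse all variants in the original windows, using k = 2 and a recomputed variance prior. Each window may now have its own variance. Assess sensitivity by repeating at both credible limits from the pilot. For finer windows, preserve P × W approximately, so that halving their width halves P.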